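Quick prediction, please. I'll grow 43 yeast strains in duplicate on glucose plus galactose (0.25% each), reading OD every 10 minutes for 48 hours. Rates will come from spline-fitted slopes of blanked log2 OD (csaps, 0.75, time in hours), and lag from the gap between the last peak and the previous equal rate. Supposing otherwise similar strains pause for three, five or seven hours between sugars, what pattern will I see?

Let's imagine our duplicates agree but the lags are wrong. Both went through the same spline, so we look there first. With csaps at 0.75, the roughness penalty relative to the fit is one third. Multiplying by our spacing of one sixth of an hour and taking the fourth root gives a smoothing scale of roughly half an hour. A sharp transition therefore spreads over roughly one to two hours. That could obscure a very brief pause, but a three-hour trough survives, and similar strains get similar shifts at its edges.

We could also be fooled if the last peak were a tiny ripple in stationary phase. Such ripples should be far below the galactose growth rate, so we just need to take the last peak accompanied by a real rise in OD.

We should see two growth-rate peaks separated by a progressively wider trough, with measured lags ranking three, five, seven and spaced about two hours apart. Each will exceed the true pause by a similar amount, because our definition includes some of the glucose slowdown and the climb to the galactose peak. All three troughs should reach about zero, so their width is what separates the strains.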